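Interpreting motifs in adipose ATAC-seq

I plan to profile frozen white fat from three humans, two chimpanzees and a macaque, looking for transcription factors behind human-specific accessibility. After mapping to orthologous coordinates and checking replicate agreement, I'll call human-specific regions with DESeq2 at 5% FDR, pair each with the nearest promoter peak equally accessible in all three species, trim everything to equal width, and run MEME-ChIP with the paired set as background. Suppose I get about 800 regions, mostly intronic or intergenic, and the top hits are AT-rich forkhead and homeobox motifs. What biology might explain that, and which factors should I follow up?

Before reaching for biology, I want to know what separates these two sets besides species specificity. The targets are mostly intronic or intergenic, while every control is a promoter. Constitutively open promoters are commonly CpG islands, at roughly 60% GC or more, whereas distal regions are often nearer 40–45%. Choosing the nearest promoter and equalising widths does nothing to remove that difference.

Is it large enough? As a rough calculation, a particular six-base A/T word is about eleven times more frequent at 40% GC than at 60%. Forkhead and homeobox motifs are just such words, so composition alone could easily put them on top. A background model cannot be relied on to rescue a discriminative comparison between such different sets. Ordinary conserved enhancers would probably give similar hits against these promoters.

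Could the motifs still be meaningful? FOXO1 and HOX proteins do act in fat, but that makes an artefact easy to rationalise, and family members share motifs too closely to identify an individual factor.

I would read these hits as most likely reflecting distal versus promoter sequence, and would not follow up any factor yet. Rerun against shared distal peaks matched for GC, CpG content, repeats, accessibility and distance to a transcription start site. Also test those shared distal peaks against your promoter set, where recovering the same motifs would expose the bias. For motifs that survive matching, ask whether human substitutions create sites absent from the chimpanzee and macaque orthologues, then prioritise the corresponding factors expressed in adipose tissue.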